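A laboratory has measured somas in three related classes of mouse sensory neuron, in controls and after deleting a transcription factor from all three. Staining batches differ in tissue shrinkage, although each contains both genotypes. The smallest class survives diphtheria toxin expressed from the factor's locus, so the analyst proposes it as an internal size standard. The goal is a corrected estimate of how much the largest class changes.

A cell can express a locus too weakly to die from its toxin and still make enough factor to depend on it. The proposed standard may therefore shrink too.

Suppose deletion multiplies large-cell size by a and small-cell size by b. Dividing large by small cancels tissue shrinkage, but the knockout-to-control ratio becomes a/b. This equals a only when b = 1. If both classes shrink by the same proportion, a real effect vanishes.

First, then, measure the transcript in marker-identified small cells from controls by fluorescent in situ hybridization, subtracting background and checking specificity in knockout tissue. If it is present and size follows expression across classes, expect b < 1, even though these cells are already the smallest.

Estimate a and b separately by dividing each class's knockout mean by its control mean within batches, matching anatomical level and treating animals as replicates. Count cells to check for selective loss. Evidence for such dependence comes from few settings, so let your own data determine b.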